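A worm biologist might assume that identical heat shocks give identical responses. Yet rearing nematodes four degrees warmer than the usual 20°C nearly eliminates the large stress granules that heat later produces in the gonad core. Acclimation may be responsible.

Likewise, primate retinal cells tested in darkness can respond more strongly to faint flashes after a period of light, probably because a suppressive process has weakened. Both preparations retain something of their past.

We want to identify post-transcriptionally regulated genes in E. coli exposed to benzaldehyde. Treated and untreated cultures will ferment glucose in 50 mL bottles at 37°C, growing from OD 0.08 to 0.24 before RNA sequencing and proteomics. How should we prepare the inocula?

A threefold expansion gives an earlier state little opportunity to fade, so preparation becomes part of the result.

| System | Earlier condition | Affected reading |
|---|---|---|
| Worm | Warm rearing | Granules |
| Retina | Background light | Dark response |
| Bacteria | Preculture | Stable proteins |

These share a pattern, without implying one mechanism. The bacterial particular is that untreated stationary cultures can induce aldehyde detoxification genes through their own acetaldehyde, outdoing treated cultures that have cleared the additive. Protein differences would then read low, creating false candidates.

Avoid stationary inocula, since protein inherited by the control probably can conceal real induction. Neither matched overnight media nor absent stationary-phase markers guarantee otherwise. Keep precultures exponential by serial dilution for about eight doublings, enough to reduce a twentyfold level to under 10% excess. Save both inocula, and measure any discordant protein in each before calling it regulated.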